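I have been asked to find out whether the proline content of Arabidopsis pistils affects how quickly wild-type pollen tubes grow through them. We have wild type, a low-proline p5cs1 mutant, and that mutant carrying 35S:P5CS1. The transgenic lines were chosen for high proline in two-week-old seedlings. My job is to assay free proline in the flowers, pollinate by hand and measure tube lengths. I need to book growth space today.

A floral proline reading reflects synthesis, import and breakdown around the time the flower develops. Our seedling values come from weeks earlier. Expression of 35S-driven P5CS can fade around flowering, apparently through silencing, so with plain water I could end up comparing two equally deficient sets of pistils. Rejecting every line that fades could empty my trays. Mild salt can bring floral proline back, so I will book room for it.

1. I will water with 100 mM NaCl, or 5.84 g per liter, twice weekly from the onset of flowering to the last collection, however good the seedlings looked.
2. I will keep salted and unsalted sets of all three genotypes. Salt also affects the plant's own proline metabolism, so any benefit of the transgene must be judged against the salted mutant.
3. I will assay at least three inflorescence samples per group. Salted transgenics should lie well above salted mutants and near unstressed wild type. I will also assay dissected pistils, since the extra proline may be elsewhere in the flower.
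4. I will use only flowers formed during treatment, and reduce the dose if salted wild type develops abnormal pollen or pistils. A 35S:GUS reporter will show whether salt changes where the promoter works.
5. I will pollinate every group with pollen from unsalted wild type and measure tubes after the same interval, so that only the recipient varies.

If pistil proline does not recover, unchanged tube growth will tell me nothing about its role. Support for this watering comes from one group's work on pollen rescue, with no established mechanism or optimal dose, so my own assays must show that it suits pistils. Should floral expression and proline stay high in the unsalted set, I can drop the salt.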